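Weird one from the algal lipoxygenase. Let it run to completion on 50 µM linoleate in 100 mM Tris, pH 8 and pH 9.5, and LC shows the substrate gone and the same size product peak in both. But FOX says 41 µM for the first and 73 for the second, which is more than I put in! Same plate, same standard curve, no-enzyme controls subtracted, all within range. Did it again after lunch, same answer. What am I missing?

The shared standard curve is the likely problem. The same amount of hydroperoxide can give much more FOX color in Tris at pH 9.5 than at pH 8, even when the reagent's acid is in large excess. No-enzyme controls correct the background but not that change in slope. I would believe the LC, which says the yields are equal.

1. Spike the same amount of linoleate hydroperoxide into both buffers and assay them. A similar gap without enzyme confirms a buffer effect.
2. Run standards in 100 mM Tris at each pH, using the reaction batches, and read samples against their own curve. Diluting the Tris or adding acid so every well ends at the same pH, about 1.7 to 1.8 for the usual sulfuric acid reagent, may narrow the gap. Keep separate curves anyway, since acidity may not be the whole cause.
3. Check what your standard is. Hydrogen peroxide, cumene hydroperoxide and linoleate hydroperoxide can give different color yields. A cumene curve tends to underestimate your product, which could explain the 41 but not the 73. Calibrate with linoleate hydroperoxide, quantified at 234 nm using 25,000 per molar per centimeter. Complete conversion of your substrate should read about 1.25 in a 1 cm cuvette.

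If the spikes agree, treat both finished reactions with catalase before FOX, in case hydrogen peroxide is contributing color that LC misses. Meanwhile, use LC or 234 nm for comparisons across pH, and recheck any pH optimum you obtained by FOX, since a shared curve can create a false one.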